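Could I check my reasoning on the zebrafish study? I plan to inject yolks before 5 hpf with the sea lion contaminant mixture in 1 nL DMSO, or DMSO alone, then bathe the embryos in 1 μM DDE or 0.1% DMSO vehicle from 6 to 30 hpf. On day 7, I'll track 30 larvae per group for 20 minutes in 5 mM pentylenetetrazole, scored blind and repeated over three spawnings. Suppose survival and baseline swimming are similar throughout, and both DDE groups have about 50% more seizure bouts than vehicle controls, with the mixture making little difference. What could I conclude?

Let me start with the injection, since puncturing an embryo and putting DMSO in its yolk could conceivably affect later behaviour. All four groups get the same puncture and the same 1 nL, though, so any general shift in seizure threshold is already in your controls. To mislead you, the procedure would have to interact specifically with a contaminant, or push responses to a ceiling that hides differences.

Neither looks likely. One nanolitre is very roughly half a percent of the yolk volume, DMSO diffuses out readily, and you test a week later. The 50% rise also shows that the control response leaves room to detect an increase. I'm comfortable with the comparison.

Similar survival and baseline swimming argue against selective loss of larvae or general hyperactivity explaining the extra bouts. The DDE effect appears with and without the mixture, and blind scoring over three spawnings makes it convincing, provided it holds across clutches when you include spawning as a block in the analysis. DDE is lipophilic and will persist in the larvae, so 6 to 30 hpf describes when you dosed them, and its action may continue beyond that.

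You could conclude that embryonic exposure to 1 μM DDE increases susceptibility to pentylenetetrazole-induced seizure behaviour at day 7, by about half. The mixture, at the dose tested, has little effect alone and does not appreciably change the response to DDE.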